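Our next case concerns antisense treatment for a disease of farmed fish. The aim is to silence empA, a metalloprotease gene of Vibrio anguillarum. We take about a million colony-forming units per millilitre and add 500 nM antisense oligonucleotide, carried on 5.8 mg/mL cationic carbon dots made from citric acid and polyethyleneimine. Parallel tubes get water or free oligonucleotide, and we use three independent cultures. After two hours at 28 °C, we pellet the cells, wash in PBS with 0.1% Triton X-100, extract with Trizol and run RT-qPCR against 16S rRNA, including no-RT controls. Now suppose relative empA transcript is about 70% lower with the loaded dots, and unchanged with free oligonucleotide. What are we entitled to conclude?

Let's start with what the qPCR responds to, which is amplifiable empA RNA relative to 16S rRNA. Messenger RNA generally turns over in minutes, whereas ribosomal RNA lasts much longer. Anything that stalls transcription or injures cells can therefore lower this ratio without any base pairing. In addition, empA depends on cell density and growth phase, so merely holding back growth could leave it below the controls.

Now we ask what else is in the treated tube. Assuming roughly a 20-mer, 500 nM oligonucleotide is about 3 µg/mL, against 5,800 µg/mL of dots. That is nearly a two-thousandfold excess by mass, so our sparse culture mostly meets unloaded cationic carrier. At milligrams per millilitre, polyethyleneimine-derived material could readily disturb membranes and metabolism, and any that survives washing could bias RNA recovery. We need only a 3.3-fold change, about 1.7 cycles, to produce the whole result, which is well within the reach of such stress.

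What would we see if the antisense sequence did nothing at all? Water would give the baseline, free oligonucleotide would match it, the no-RT wells would be clean, and the loaded dots could still give a 70% fall. None of our controls exposes cells to the carrier, so they cannot separate the two explanations.

We can conclude only that this preparation lowers the measured empA-to-16S ratio. We have not shown antisense silencing, and at this dose a carrier effect is a serious contender. We need dots alone and dots carrying a scrambled or mismatched oligonucleotide at matched doses, together with viable counts and a couple of unrelated messenger RNAs. We should also titrate the dots down to a level that leaves growth intact. If empA then falls selectively against the scrambled complex, we can call it sequence-specific knockdown.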